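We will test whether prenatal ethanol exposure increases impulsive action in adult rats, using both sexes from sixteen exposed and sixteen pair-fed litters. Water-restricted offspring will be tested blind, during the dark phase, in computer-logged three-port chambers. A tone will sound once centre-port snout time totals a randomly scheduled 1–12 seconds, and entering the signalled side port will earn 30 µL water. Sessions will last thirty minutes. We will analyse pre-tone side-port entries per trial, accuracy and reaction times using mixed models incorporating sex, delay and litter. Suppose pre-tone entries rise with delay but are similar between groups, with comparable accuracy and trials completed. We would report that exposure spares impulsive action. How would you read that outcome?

Before interpreting a null result, I want to picture what a rat that cannot wait would do in this chamber. Several ordinary explanations seem weak. Comparable trials completed argues against a large difference in thirst or motor ability, and comparable accuracy suggests that both groups hear the tone and know the rule. Pair-feeding addresses maternal nutrition, and the model accounts for litter and sex. Entries rising with delay argues against a complete floor, although longer delays also simply allow more time for entries.

The detail that holds my attention is that the tone sounds once snout time totals the scheduled interval. As described, the clock accumulates, so a rat can pull out, return and carry on without losing its progress. A failure to hold still is therefore counted only if the rat also travels to a side port and enters it. An exposed rat might break its hold repeatedly, while a control stays put, and both could produce the same side-port count, accuracy and roughly the same number of trials. Reaction times measured after the tone would not reliably expose that difference.

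Side-port entries do capture completed premature choices, so their similarity is informative. However, starting a response too early and carrying it through are separable, and ethanol exposure could affect the first alone. With no stated reset or timeout, there is also little pressure to suppress either. Since the computer must track centre-port occupancy to total the time, the missing behaviour should be recoverable from its event records.

I am fairly confident that reporting spared impulsive action would risk a false reassurance, though I cannot say whether a deficit exists. I would make two changes. First, analyse pre-tone centre-port withdrawals per trial by scheduled delay, including those with no side entry. Second, limit the conclusion to no detected increase in premature side-port entries under a schedule that permits interrupted waiting.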